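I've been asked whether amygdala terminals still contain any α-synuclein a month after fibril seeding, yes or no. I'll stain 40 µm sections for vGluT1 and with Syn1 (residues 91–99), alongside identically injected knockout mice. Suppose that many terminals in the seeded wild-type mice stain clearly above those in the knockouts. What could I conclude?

Nonspecific staining is the obvious objection, but the injected knockouts would show that too.

What gives me pause is that I'm detecting a protein through one site while it packs into aggregates. Covered sites go unseen, so a target can look scarcer than it is. Syn1 binds at the edge of the fibril core and may overstate loss, which is why a claim of depletion needs a C-terminal antibody as well.

That may well happen in my sections, but it would mislead me only if I drew conclusions from missing signal. My question is whether any protein remains, and hiding an epitope cannot create staining. I'll use Syn1 alone, set the threshold from the knockouts, and conclude from clear positives that at least some terminals retain α-synuclein.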